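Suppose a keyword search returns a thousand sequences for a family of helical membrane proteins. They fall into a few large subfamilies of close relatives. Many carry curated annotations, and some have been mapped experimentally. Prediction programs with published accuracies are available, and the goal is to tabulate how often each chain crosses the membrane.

The sequences are close relatives, so their prediction errors are correlated. A helix that a program overlooks in one protein may have been inherited by hundreds.

If subfamily s makes up a fraction f(s) of the collection and is counted with accuracy a(s), overall accuracy is Σ f(s)a(s). Failure in one large subfamily can therefore halve it while barely affecting a nonredundant benchmark. Neither profiles nor a familiar fold guarantees a high a(s), so it must be measured. The procedure follows from this.

1. Searches admit nonmembers, so estimate from curated annotations how many entries should have the canonical count.
2. Targeting peptides can be mistaken for helices, so remove transit and signal peptides. Where a signal peptide was removed, fix the new N-terminus as non-cytosolic.
3. Most importantly, score several different algorithms on well-characterized members of every large subfamily, using your actual pipeline.
4. Relatives generally share topology, so transfer experimental evidence from homologs with over 40% identity, over 80% of the query's length, and all helices covered by the alignment.
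5. Sources differ in quality, so weight predictors by per-protein accuracy, from 0 to 1, and experiments by about 20. At each residue, support for a label equals the weight of sources giving it divided by the total weight. Constrain a topology hidden Markov model with these supports.
6. Compute reliability as the mean posterior probability of the labels on the best path. Start with a cutoff near 0.85 and recalibrate it.
7. Examine unusual counts, split votes and low reliabilities before interpreting them.

For a descriptive table, curated annotations serve equally well, although many are predictions themselves.

This argument shows how failure can spread, without establishing why any given tool fails. The supporting evidence concerns older programs and GPCR counts, differs between labs, and excludes beta barrels. Use step 3 to see what holds for your family.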